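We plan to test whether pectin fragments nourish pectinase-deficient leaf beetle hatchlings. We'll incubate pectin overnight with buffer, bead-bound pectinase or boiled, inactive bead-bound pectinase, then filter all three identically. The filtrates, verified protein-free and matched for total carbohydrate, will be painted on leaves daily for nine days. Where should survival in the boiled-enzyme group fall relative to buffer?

An inactivated agent and an absent one often differ, because the leftover material can have effects of its own. When these larvae eat boiled enzyme, even a tiny dose raises survival, probably by providing protein that isn't locked behind cell walls. That would ordinarily make me predict an advantage over buffer.

But the protein has to reach the animal, and yours stays on the filter with the beads. Both control groups will receive the same amount of undigested pectin and no additional protein.

Expect the boiled-enzyme group to match buffer, within sampling error. Go ahead with the three treatments, and judge the fragments by whether the active digest improves survival over those controls.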